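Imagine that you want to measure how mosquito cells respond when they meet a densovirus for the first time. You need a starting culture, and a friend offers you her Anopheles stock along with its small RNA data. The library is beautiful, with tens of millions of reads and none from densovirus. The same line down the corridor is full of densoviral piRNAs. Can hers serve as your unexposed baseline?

You don't know yet. Her cells may have carried the virus for years. Small RNAs tell you what a cell's silencing machinery has processed, and two infected stocks of one line can differ so much that one gives a flood of viral reads and the other gives nothing. A beautiful library cannot capture what was never made. So call her stock undetermined, and test that very stock by PCR or RT-PCR, using two viral targets, a host gene, and positive and negative controls. Only a negative there gives you your baseline.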